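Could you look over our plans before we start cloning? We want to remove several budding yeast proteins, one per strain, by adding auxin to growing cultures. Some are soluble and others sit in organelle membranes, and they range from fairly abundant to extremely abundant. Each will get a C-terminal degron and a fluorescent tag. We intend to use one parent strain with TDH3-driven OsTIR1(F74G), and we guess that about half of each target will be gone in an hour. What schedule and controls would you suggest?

The most valuable change is to build your parent with the ADH1 promoter. Receptor is no longer limiting at that moderate level. Pushing it higher with TDH3 brings no benefit and can give you both more degradation in untreated cells and more leftover protein in treated ones.

Your guess is also too pessimistic for many targets. With ADH1, proteins at roughly the 80th to 90th abundance percentile, membrane proteins included, can be about 90% gone at 30 minutes and over 95% gone at 60. Allow two hours or longer for the top 5%. The very most abundant may drop just 10–50%, probably because synthesis keeps replacing them, and extra receptor will not fix that.

Proceed in this order.

1. Confirm that each degron will face the cytosol or nucleoplasm. Use mIAA7 or AID*, since mAID perturbs starting levels more.

2. For each target, measure a tagged strain lacking receptor (N) alongside untagged cells (B).

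3. Add 0.5 µM adamantyl-auxin during growth and record the signal F(t) at 0, 15, 30, 60, 90 and 120 minutes. Up to 5 µM may help your most abundant targets slightly.

4. Report basal loss, 1 − (F(0) − B)/(N − B), separately from the fraction remaining, (F(t) − B)/(F(0) − B).

5. Investigate any target in the 80th to 90th percentile range that stalls above 10%. Test weak RNR1 against ADH1 before considering more receptor or localisation signals, and select for the lowest residue at your assay time with acceptable basal loss. RNR1 is a little slower and is less suitable for highly abundant targets.

6. Where basal loss is intolerable, use GEM-GAL and pre-induce briefly with 800 nM estradiol. Adding it with auxin delays depletion by about an hour, and inducing overnight is leakier than ADH1.

These figures draw on a handful of abundant proteins in W303, so verify the receptor level if your targets are scarce or your conditions differ.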